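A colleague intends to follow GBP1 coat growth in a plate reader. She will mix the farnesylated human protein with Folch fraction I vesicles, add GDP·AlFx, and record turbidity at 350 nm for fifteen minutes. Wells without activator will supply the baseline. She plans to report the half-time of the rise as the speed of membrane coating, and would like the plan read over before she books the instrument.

The most useful change is to make the vesicles from Avanti porcine brain polar lipid. Activated GBP1 coats that extract, but next to Folch vesicles most of it polymerizes in solution. Free polymers scatter light, just as they pellet in a spin assay, so her half-time could describe assembly away from the membrane. An unactivated baseline cannot expose this, because both products need activation.

She should add activated wells containing no vesicles, to see the signal that protein alone produces. The lipid preference is not consistent between laboratories, so she should also inspect what her own extracts yield. For that, she can incubate 10 µM GBP1 alone and with each extract at 0.5 mg/ml, activate for 10–15 minutes, dilute tenfold and prepare negative-stain grids. Under the electron microscope, a border roughly 30 nm deep around a vesicle is a coat, while loose or stacked discs roughly 60 nm across are polymers.

Should her Folch vesicles carry that border, they can stay in the plan. Should it appear only on brain polar lipid, she should record her time courses with that extract.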